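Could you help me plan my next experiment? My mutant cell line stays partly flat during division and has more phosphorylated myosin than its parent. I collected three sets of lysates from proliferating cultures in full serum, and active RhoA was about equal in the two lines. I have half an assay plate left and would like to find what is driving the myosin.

Spend those wells on synchronized cells, because a RhoA rise just before mitosis can disappear in a whole-culture average. For each line, prepare asynchronous, G1/S (double 2 mM thymidine block) and, most importantly, G2 samples (about 9 µM RO-3306, 16–20 hours). Verify similar enrichment by DNA content. Harvest G2 cells while still blocked, since the lines may enter mitosis at different speeds. Compare RhoA and myosin phosphorylation between lines within each condition, in three independent runs. Keep every condition, as your mutant's affected phase may differ.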